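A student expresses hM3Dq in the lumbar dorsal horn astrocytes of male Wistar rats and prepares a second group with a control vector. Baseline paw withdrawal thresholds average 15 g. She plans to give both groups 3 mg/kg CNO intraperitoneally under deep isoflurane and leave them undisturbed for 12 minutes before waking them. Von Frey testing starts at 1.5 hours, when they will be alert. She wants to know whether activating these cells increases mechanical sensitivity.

**1. What thresholds should she predict?**

Both groups should stay near 15 g, at the first test and on later days. Touch and movement during early activation appear to determine whether nociceptive synapses strengthen or weaken. Her anesthesia removes that input, and waking later does not make up for it. The astrocytes still act, but the resulting synaptic depression does not justify predicting analgesia.

**2. How should she redesign the experiment?**

She should add habituated rats of both vectors, inject them awake, release them immediately, and record activity for at least 15 minutes. Testing follows at 1.5, 4.5, 24 and 48 hours. Within each dosing condition, effect = mean hM3Dq change from baseline − mean control change. Awake dosing should give a negative effect that fades by about two days.

**3. What would make a flat anesthetized result interpretable?**

She needs confirmed receptor expression and hypersensitivity in the awake group. Even then, behavior alone cannot distinguish missing sensory input from direct anesthetic action. That explanation relies mainly on recordings.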